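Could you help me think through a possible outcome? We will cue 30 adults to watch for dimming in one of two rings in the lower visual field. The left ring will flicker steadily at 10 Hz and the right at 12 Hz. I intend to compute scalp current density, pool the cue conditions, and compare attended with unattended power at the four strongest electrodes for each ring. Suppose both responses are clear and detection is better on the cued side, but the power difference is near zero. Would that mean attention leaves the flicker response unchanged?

No. It would mean only that you had detected no change at those four electrodes. With your display and scalp current density, each response peaks over the hemisphere opposite its ring, while the attention-related increase in evoked power and inter-trial coherence appears over the hemisphere on the ring's own side. Your selection would leave that region untested. Pooling keeps the choice from favouring one condition, but it still assumes that attention acts where the response is biggest.

Here is how I would answer your question.

1. Compute evoked power and inter-trial coherence at every electrode, and make attended-minus-unattended maps for each person. At 10 Hz, subtract cue-right from cue-left, and at 12 Hz do the reverse. Keep the two frequencies separate.
2. Submit those maps to a two-tailed cluster-based permutation test covering the whole scalp. This is the change that matters most. Using 1,000 permutations is workable, with an average of 7.3 neighbours per electrode if your cap has 128 channels.
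3. Display the attended, unattended and difference maps side by side, so you can see where the change lies relative to the response.
4. Take your four pooled peak electrodes and their mirror images across the midline. Compare the attention difference between the two sets directly, at the flicker frequency and in the adjacent bins.

If the difference is largest at the peak, your selection was adequate there. If it is reliably larger at the mirror sites, restricted to the flicker frequency and present in coherence too, your selection underestimates the effect, whatever its cause. If power differs across the alpha bins with no coherence gain, that points to spontaneous alpha. An ipsilateral cluster would not itself prove that nothing happens at the peak.

Use the four electrodes to describe the response, and make the whole-scalp test your primary analysis of attention.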